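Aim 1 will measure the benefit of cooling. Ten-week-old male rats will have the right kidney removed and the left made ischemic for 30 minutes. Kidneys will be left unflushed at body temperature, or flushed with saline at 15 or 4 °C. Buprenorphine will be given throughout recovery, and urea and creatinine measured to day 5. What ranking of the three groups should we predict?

This reads as a temperature series, yet only the cooled arms lose their blood. Whenever a treatment arrives in a vehicle, the vehicle's effects come with it. Here the vehicle is unbuffered saline, which probably worsens swelling as sodium pumps run down. You could see no benefit, or harm, and wrongly conclude that cooling is useless.

I would provisionally predict that the warm kidneys do best, recovering by day 3, while both saline groups peak higher and remain similarly impaired through day 5. The value of cold depends on the fluid: HTK preservation solution causes less injury than saline, and least at 4 °C. As reports from other groups conflict, test this prediction two-sided. Run saline and HTK at both temperatures, retain the unflushed arm, and add shams and a group with vessel incision and repair but no flush.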